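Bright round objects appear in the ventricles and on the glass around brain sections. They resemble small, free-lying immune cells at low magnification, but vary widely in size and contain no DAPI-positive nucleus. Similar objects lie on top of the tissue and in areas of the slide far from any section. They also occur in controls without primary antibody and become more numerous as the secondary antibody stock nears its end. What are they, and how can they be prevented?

These are almost certainly aggregates of fluorescent secondary antibody, which collect at the bottom of an aging stock.

1. Spin the stock at 12,000 to 16,000 g for 10 minutes at 4°C and pipette from the top, leaving the last few microliters.
2. Dilute it just before use in filtered blocking buffer. If specks persist, pass the working solution through a low-protein-binding 0.22 µm filter.
3. Keep sections wet throughout, and wash three times for 10 minutes in PBS with 0.1% Tween 20.
4. Replace the nearly empty vial, and store the new one in small, dark aliquots without repeated freezing and thawing.

To confirm, compare spun and unspun secondary on blank slides. In existing images, count only objects with a DAPI-positive nucleus.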